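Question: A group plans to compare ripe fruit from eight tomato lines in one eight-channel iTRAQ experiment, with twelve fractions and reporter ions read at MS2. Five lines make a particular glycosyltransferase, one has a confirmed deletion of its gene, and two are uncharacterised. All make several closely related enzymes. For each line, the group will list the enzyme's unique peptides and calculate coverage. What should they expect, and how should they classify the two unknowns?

Model answer: Samples with and without the target are measured together. Whenever a mixture is identified first and its signal divided among contributors afterwards, a little stray signal can credit one contributor with what the others supplied.

With tandem mass tags, channels lacking a protein can show about nine-tenths of its detected peptides, probably because of co-isolation and reporter interference. Since iTRAQ also uses pooled isobaric labels, the same should be suspected here. The five producers supply peptides for identification, and a small reporter signal then enters each on another line's list. All eight lines may appear almost fully covered, so an unknown lacking the enzyme would be called a producer. The deletion channel will show whether this happens.

Had the lines been run separately, patchy coverage with trace signal would indicate probable absence, even with several unique peptides identified. In this pooled design, neither peptide number nor coverage should decide the call. The group should compare each exclusive peptide's intensity in the unknowns with its intensity in the deletion channel of the same batch, using the producers to establish the gap. With tandem mass tags that gap can be about ninefold, but can narrow to twofold for weak peptides, so no ratio should be borrowed. A line tracking the deletion is probably negative, and one consistently well above it is probably positive. Both calls need confirmation by sequencing or a specific antibody.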